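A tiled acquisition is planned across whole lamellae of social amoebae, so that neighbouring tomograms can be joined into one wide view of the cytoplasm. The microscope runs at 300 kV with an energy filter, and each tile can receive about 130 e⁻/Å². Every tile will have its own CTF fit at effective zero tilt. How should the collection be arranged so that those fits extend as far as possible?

A series spanning ±60° in steps of Δ degrees contains N = 120/Δ + 1 images, each receiving d = 130/N e⁻/Å². Thus 3° gives about 3.2, and 5° gives 5.2. Counting signal-to-noise grows as √d, which makes coarser steps look attractive.

However, a fit has two outputs. Its score describes how well the model matches the Thon rings, and its resolution describes how far out the match continues. In untilted images of these lamellae, increasing d from about 1 to 9 improves the first and leaves the second nearly constant. The rings fit further where the specimen is thinner. A longer path adds inelastic scattering, multiple scattering and defocus spread, though which sets the limit is unsettled.

Widening Δ to 5° therefore gains almost no fit resolution, and it increases alignment residuals. The useful variable is tile placement. Patch-track and reconstruct the first tiles, measure their thickness in IMOD, and plot fitted resolution against it at similar defocus. Place subsequent mosaics over the thin, better-fitting kind of region, collecting dose-symmetrically about the pretilt with Δ = 3° and d ≈ 3.2.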